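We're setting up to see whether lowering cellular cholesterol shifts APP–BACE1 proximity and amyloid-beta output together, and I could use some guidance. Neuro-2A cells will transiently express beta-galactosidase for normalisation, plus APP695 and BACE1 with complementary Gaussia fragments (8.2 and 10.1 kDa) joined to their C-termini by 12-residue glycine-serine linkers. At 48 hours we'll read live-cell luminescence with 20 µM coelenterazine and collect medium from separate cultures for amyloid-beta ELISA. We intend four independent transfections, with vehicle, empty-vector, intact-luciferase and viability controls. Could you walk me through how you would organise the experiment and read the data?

Complementation reports how often APP and BACE1 share membrane space. Chance encounters contribute, but that suits a question about proximity.

Cholesterol depletion could also change light output through coelenterazine access or cell health. The intact-luciferase and viability controls should expose any sizeable effect, provided the luciferase is retained inside cells and any cyclodextrin is washed out. Altered reporter abundance could escape beta-galactosidase normalisation, although this should be small with mild treatment and is easily checked by immunoblot.

The design is sound. Split each transfection between luminescence and ELISA cultures, apply vehicle or graded depletion on the same schedule, and confirm that cholesterol falls. Replace the medium to give a fixed collection window ending at 48 hours, and read light at a constant delay after substrate addition. Subtract empty-vector background, normalise both readouts to their own cultures' beta-galactosidase, and express them relative to matched vehicle, giving four paired comparisons. The likeliest result is a modest fall in both with steady controls, supporting linked changes without proving causation. Lower amyloid-beta alone points towards altered cleavage, secretion or clearance, while lower light alone suggests that the lost encounters were not limiting production.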